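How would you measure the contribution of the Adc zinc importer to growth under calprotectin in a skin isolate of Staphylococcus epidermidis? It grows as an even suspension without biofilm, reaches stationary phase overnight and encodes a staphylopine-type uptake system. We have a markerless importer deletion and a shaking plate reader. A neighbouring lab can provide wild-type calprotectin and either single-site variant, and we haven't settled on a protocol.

Clumping is the familiar threat to density measurements in this species, but your isolate stays dispersed. The consequential choice is whether to use a reagent trimmed down to the one activity you care about. Such trimming also restores whatever the other activity took away, and a cell with two routes to a nutrient may then find one of them less usable.

Zinc-only calprotectin leaves behind manganese and ferrous iron that the native protein would capture. In S. aureus, it can expose an adcA defect that is absent with wild type, probably because those metals interfere with zinc capture by staphylopine. Your isolate appears to have the same two routes, so the variant might inflate Adc's importance there too. That is only a suspicion, as the evidence is narrow even in S. aureus.

Make wild-type protein the basis of your measurement, and regard the variants as separate metal environments, however much cleaner they sound. Try 38% tryptic soy broth in buffer, about 2 mM calcium and 1 µM each of added manganese and zinc, checking that your isolate grows well in it. Pick doses from harmless to strongly inhibitory for the parent. After subtracting blanks, calculate R as density with protein over density without, and report 1 − R(mutant)/R(parent) dose by dose.

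To settle the suspicion, run the two single-site variants at equal concentration. If only the zinc-only one gives a defect, titrate manganese and iron separately at fixed zinc and protein. Interference should widen the gap.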